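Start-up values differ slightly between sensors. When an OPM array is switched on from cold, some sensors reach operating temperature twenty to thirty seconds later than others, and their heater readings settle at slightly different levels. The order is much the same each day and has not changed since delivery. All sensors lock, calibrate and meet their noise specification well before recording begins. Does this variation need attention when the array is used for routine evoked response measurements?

No, this is normal and needs no attention. Small differences in heater resistance, insulation and vapour cells give each sensor its own warm-up time and settled heater reading. A pattern unchanged since delivery, with every sensor locking, calibrating and meeting its noise specification, indicates a healthy array.

Keep the usual routine of letting the slowest sensor stabilise, then zeroing and calibrating with the participant in position. The warm-up order has no bearing on evoked amplitudes or latencies.

It is handy to save one typical start-up log for comparison. A call to the manufacturer is only warranted if a sensor takes progressively longer, drifts from its own usual heater level, becomes noisier or struggles to lock.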